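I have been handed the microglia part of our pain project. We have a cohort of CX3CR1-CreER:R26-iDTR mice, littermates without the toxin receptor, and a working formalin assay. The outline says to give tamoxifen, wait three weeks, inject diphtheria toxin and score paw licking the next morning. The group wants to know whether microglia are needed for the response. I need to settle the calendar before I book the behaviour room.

The change that matters most is moving the session to day 3, counting the last toxin dose as day 0. The three-week wait protects blood monocytes and paw skin macrophages, but macrophages in the dorsal root ganglia (DRG) still die. They can promote pain too, so a next-morning test would probably credit microglia with the effects of both losses. By day 3, DRG numbers should be back while spinal microglia remain largely absent.

These are my steps.

1. I will give four tamoxifen doses of 150 mg/kg intraperitoneally, 48 hours apart, wait at least three weeks, then give two toxin doses of 50 µg/kg, 48 hours apart. Controls get the same injections.
2. The evidence for the window is thin, so I will pilot it with about six mice per point, before toxin and on days 2, 3 and 4.
3. I will count Iba1-positive cells in dorsal horn and lumbar DRG, and F4/80-positive cells in paw skin, dividing each density by its control value. I want the earliest day with DRG and skin near one and spinal cord still low.
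4. On that day, presumably day 3, I will check that rotarod performance and uninflamed mechanical and thermal thresholds match controls. Then I will inject formalin and score the following hour.
5. I will stain all three tissues from the tested mice. Reduced second-phase licking with an intact first phase cannot establish selectivity, because macrophage depletion can look the same.

Intraperitoneal clodronate is no shortcut as a control, since it can spare DRG macrophages and would need its own staining.

My write-up must say that the returning macrophages may not function normally, and that brain microglia are lost too, so I cannot call the effect spinal. Any follow-up lasting several days will outlast the window and need a complementary method.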